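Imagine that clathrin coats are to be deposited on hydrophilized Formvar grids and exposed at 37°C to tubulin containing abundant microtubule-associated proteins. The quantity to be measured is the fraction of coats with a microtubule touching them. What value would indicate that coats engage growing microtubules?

Growing microtubules adhere to vacant Formvar, even when it has been briefly blocked cold. Hence the measured fraction combines background with any real binding, and exceeding zero proves nothing.

Following cold serum and albumin with 10% goat serum and protease inhibitors (15 minutes, 37°C) shrinks the background term without cancelling it. That term must therefore be estimated, using coat-sized latex beads on identically treated grids:

Excess contact = fraction of coats touched − fraction of beads touched.

Accept the contacts as evidence of engagement only when this excess is convincingly positive.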